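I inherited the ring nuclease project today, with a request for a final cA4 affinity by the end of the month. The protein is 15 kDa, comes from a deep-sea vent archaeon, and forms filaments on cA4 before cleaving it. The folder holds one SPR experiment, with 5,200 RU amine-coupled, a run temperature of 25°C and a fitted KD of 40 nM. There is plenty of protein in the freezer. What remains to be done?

At that loading, I suspect neighbours can assemble into active enzyme. My first instinct is that sandwiching cA4 would flatter the affinity, but cut ligand leaves, and the fit books that as dissociation. Roughly, KD,app = (koff + f × kcat)/kon, with f the share of bound ligand in active oligomers. With a small koff, even sluggish cleavage at 25°C could put me out by a factor of tens. The real KD may be well below 40 nM.

First I need a ligand it cannot cut. If the nucleophile is the ribose 2′-OH, I'll order fully 2′-fluoro cA4, incubate it with enzyme and check by HPLC that it survives.

The most important job is thinning the surface. I'll couple six twofold dilutions, from 1 µM down to around 30 nM. Rmax is immobilised RU times 1.3/15, so 120 RU offers only about 10 RU of signal. I must check that against our noise.

Both ligands go over every surface in single-cycle mode, rising threefold from 0.1 to about 200 nM, with 120 s injections and 600 s dissociation. Then I'll graph the 1:1 KD against immobilised RU.

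If cA4's KD sinks with loading while the analogue's stays flat, that suggests turnover. I'll report the value where cA4 levels out, and see whether the analogue matches. If I lose signal first, I'll give an upper bound and offer the analogue as a surrogate, noting that fluorination may change binding. If the analogue also moves, I need to look into avidity or mass transport.

Finally, I'll tether the protein by a single biotin on the stacking face opposite the pocket. That should hinder assembly and reproduce the plateau. An interface mutant would convince me less, since it could still assemble transiently.

There is little precedent, and I'll only be inferring cleavage on the chip, so I can't simply divide the old number by a borrowed factor.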